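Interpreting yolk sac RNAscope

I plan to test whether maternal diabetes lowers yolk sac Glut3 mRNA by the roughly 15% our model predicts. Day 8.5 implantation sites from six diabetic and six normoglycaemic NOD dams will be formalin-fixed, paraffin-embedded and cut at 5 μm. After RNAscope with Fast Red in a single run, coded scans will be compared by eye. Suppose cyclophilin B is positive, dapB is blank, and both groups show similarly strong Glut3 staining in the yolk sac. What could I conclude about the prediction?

If I ended up wrongly rejecting the model with every control looking fine, where would the error have entered? Cyclophilin B tells me that RNA survived and detection worked, and dapB tells me that background is low. Neither shows that I could see a 15% difference.

RNAscope reports abundance mainly through dot number, so I would be trying to distinguish, say, 20 dots per cell from 17. Visual scoring generally separates much coarser steps, roughly twofold. With strong Fast Red staining, neighbouring dots also merge, so losing a few transcripts may barely alter the red area. Coding the scans removes bias but adds no resolution. I would therefore expect the groups to look alike whether the prediction is right or wrong.

I could conclude that Glut3 is expressed in both groups and that a dramatic loss is unlikely, but the 15% prediction remains untested. To test it, I would use RT-qPCR or digital PCR on dissected, stage-matched yolk sacs with validated reference genes, or automated dot counts per cell under conditions that keep dots separate. I would also measure variation between dams first, because if it is around 15%, I would need roughly 17 per group.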